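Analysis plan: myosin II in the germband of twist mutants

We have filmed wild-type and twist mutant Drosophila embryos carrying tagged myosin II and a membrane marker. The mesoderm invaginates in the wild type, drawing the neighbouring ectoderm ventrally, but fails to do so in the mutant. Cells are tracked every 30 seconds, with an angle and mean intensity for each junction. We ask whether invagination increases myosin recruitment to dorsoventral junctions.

The primary outcomes will be each cell's unprojected polarity amplitude, A, and dA/dt. A dorsoventral-to-anteroposterior intensity ratio is unsuitable because invagination can turn already enriched junctions towards the dorsoventral axis, raising the ratio without recruitment.

1. We will synchronise movies to extension onset, confirm matched dosage and imaging, and plot cell elongation, orientations and mean junctional density.
2. For every cell and frame, we will fit I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis.
3. We will calculate A = √(a² + b²) before averaging, so that differently oriented cells cannot cancel. Shuffling intensities within cells will give each genotype's noise floor.
4. We will compare A and dA/dt, with embryos as replicates, and report confidence intervals.
5. We will analyse alignment separately as |δ|, where δ = ½·atan2(−b, −a).

A difference in the projected score, A·cos2δ, without one in A will point to alignment, although small recruitment effects will remain possible. Findings vary between laboratories, so we will check whether projection changes our own conclusion.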